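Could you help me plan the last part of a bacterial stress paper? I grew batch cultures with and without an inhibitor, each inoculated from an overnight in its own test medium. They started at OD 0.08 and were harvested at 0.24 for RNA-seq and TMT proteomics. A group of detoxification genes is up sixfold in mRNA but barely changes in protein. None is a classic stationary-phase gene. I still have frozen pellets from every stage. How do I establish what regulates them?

Your most useful samples are the overnight pellets, especially the untreated one. Transcripts turn over in minutes, but most proteins persist until growth dilutes them. An untreated overnight can accumulate metabolites that induce detoxification genes, while the treated overnight destroys the inhibitor and relaxes. Your control may thus have started with more of these proteins, masking real induction. Matched media don't prevent this, and the genes needn't be classic stationary-phase genes.

1. Calculate the inherited fraction. Yours is f = 0.08/0.24 = 1/3, after about 1.6 doublings.

2. Quantify the proteins in each overnight separately. Call the treated level T and the control level C, both relative to steadily growing untreated cells. Never assume they are equal. Existing stationary-phase data from each medium are a weaker substitute, and markers such as RpoS offer only support.

3. Predict each stable protein's ratio as [fT + (1 − f)r] / [fC + (1 − f)], taking the mRNA ratio r as constant. If T were 3 and C were 12, your sixfold induction would appear as roughly 1.1-fold with normal translation.

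4. Inspect abundances. Masking predicts plenty of protein in both conditions despite little control mRNA. TMT compresses ratios, so standardize RNA and protein log ratios separately before comparing them.

5. Repeat with more dilution, ideally from precultures kept exponential. Bringing the control's inherited excess below 10% takes log2[(C − 1)/0.1] doublings, or about seven for C = 12. Carryover predicts that protein ratios will move toward the mRNA ratios.

The evidence for this explanation is circumstantial, and the affected genes vary with conditions, so let steps 2 and 5 decide. Favor post-transcriptional regulation if the gap survives extensive dilution, the proteins are short-lived, or the inoculum levels can't explain it. Meanwhile, report transcript induction without a detectable protein difference at 1.6 doublings, and name carryover as a plausible cause.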